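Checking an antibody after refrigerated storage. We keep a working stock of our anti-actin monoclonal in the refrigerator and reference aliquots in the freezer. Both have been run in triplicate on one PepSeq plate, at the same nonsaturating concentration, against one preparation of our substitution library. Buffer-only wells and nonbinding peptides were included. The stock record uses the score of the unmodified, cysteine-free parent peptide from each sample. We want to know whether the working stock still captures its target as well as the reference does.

These data arise when antibody captures peptides and the attached DNA barcodes are sequenced. A score thus depends on both the antibody sample and the peptide. When different peptides are compared, sequence effects can mislead: an introduced lone cysteine tends to lower enrichment even far outside the epitope, and other flanking changes can move it either way. The stock record, however, compares the same unmodified parent in both samples. No residue differs, so compare the scores directly.

1. Convert the counts in each well to reads per million. This prevents deeper sequencing from looking like better capture.
2. Bin peptides by their abundance in the buffer-only wells, because background variation depends on how common a peptide is.
3. Subtract each peptide's buffer-only mean from its value. This removes the recovery that occurs without antibody.
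4. Within each bin, find the mean and standard deviation of the 95% highest-density interval, which limits the influence of enriched peptides. Calculate Z = (value − bin mean) / bin standard deviation.
5. Extract the parent's three Z scores for each stock. Confirm that the reference enriches strongly and that replicates agree, since a failed well could resemble storage damage.
6. Divide the working stock's mean parent Z by the reference's mean parent Z. Apply no sequence correction, because both numbers describe the same peptide.
7. Judge the difference against replicate variation and the laboratory's usual acceptance range. Keep the stock if it passes. If it is clearly low, check the dilution and repeat, then replace the stock if the loss persists.
8. Record the result as relative enrichment. Z does not measure affinity, so use an independent method such as surface plasmon resonance if a binding constant is needed.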